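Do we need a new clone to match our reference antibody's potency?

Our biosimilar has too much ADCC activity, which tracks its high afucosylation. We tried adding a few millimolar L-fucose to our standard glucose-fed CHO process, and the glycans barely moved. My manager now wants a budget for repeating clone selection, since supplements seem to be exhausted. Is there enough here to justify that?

Not yet. Your case for recloning depends on fucose being inactive, and you have only shown that for a small addition over full glucose. It may work when it takes the place of a sizeable portion of that glucose.

At every sugar feed from day 4 or 7, swap 8, 17, 33 or 67% of the glucose mass for fucose. Keep an all-glucose control. Track viability, osmolality and residual glucose, and back off the fraction if glucose is depleted, because rescue feeds change the mixture.

Calculate complex afucosylation as total afucosylated minus high-mannose glycans before normalizing. Pick the lowest fraction that reaches your target at tolerable yield. The upper end can sacrifice roughly 20% of titer for no extra benefit.

Success varies between labs, and nobody should assume the ratio is responsible when dose and timing also differ. Test that with the same fucose schedule over undiminished glucose. Then confirm any hit with your clone in pH-controlled bioreactors and measure ADCC on that material. That result should decide the budget.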